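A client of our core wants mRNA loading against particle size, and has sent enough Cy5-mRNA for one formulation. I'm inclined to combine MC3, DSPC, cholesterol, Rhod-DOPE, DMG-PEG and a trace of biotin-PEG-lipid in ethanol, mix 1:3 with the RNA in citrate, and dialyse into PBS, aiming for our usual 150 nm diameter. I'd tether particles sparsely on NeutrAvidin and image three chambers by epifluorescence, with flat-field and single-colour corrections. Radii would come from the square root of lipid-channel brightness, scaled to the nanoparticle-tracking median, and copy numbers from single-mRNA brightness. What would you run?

The weak point is that your size measurement may depend on the cargo. Rhodamine transfers energy efficiently to Cy5 over several nanometres, and inside these particles RNA lies directly against lipid. A dim rhodamine spot with bright Cy5 could therefore be a small, well-loaded particle or a larger one whose RNA is quenching its lipid label. Single-colour controls cannot reveal this because they lack the pair, and scaling to the tracking median cannot remove an error that varies with loading. The effect may be modest if Rhod-DOPE stays at the surface, but it could distort the very relationship the client wants.

That location is itself uncertain. The square root assumes a surface label, whereas MC3 particles have lipid-filled interiors. If the dye spreads through the volume, a constant RNA concentration would appear as loading proportional to radius squared, falsely suggesting that larger particles are more dilute.

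Other concerns seem smaller. Sparse tethering limits overlapping spots, free RNA has no biotin to hold it, and epifluorescence illuminates a 150 nm particle evenly. Cy5 may be dimmer when packed, so copy numbers are best described as single-mRNA equivalents, but that does not justify changing your only formulation.

Make the batch as planned. In each field, image both channels at low exposure, bleach Cy5 thoroughly with red light in plain PBS, and image rhodamine again. Take sizes from that second rhodamine image and loading from the initial Cy5 image, with any empty particles showing how much rhodamine faded incidentally. Then compare the square-root and cube-root size distributions with the full tracking distribution, since either can be made to match its median. Use the conversion that reproduces the spread, and give the client both if tracking cannot distinguish them. Neither step uses any more RNA.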